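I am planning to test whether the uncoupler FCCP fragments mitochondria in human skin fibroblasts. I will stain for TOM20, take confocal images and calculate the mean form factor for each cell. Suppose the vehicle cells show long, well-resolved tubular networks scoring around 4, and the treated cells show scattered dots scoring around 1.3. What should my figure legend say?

The time to hesitate over form factor is when the controls are nearly round dots, as in GM-CSF macrophages, and the score goes up. Form factor is perimeter²/(4π × area), so a circle sits at the minimum of 1 and any departure from a circle raises it. Buds, unresolved clusters and elongation all do that, and the number cannot tell me which I have.

My controls, though, would be resolved tubular networks. Their high score would come from tubules that I can follow by eye, and the fall would coincide with those tubules giving way to separate dots. The pictures and the measurement would be describing the same event, which is just what form factor is normally used to capture.

I will segment both groups with the same settings, summarize the scores by independent experiment and put representative fields beside the graph. There is no call for electron microscopy to interpret this change. If the results come out as supposed, my legend will say that FCCP fragmented the mitochondrial network.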